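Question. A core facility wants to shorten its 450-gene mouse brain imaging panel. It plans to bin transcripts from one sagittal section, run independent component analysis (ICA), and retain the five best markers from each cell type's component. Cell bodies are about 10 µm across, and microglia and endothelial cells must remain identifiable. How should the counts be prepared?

Model answer. The marker lists will be inferred from covariation, within units whose size the analyst chooses. If units are too thinly filled, members of a group seldom appear together, and the group can come apart. This probably explains why cell-sized bins yield many one-gene components with such panels. The facility could find only one strong microglial marker and discard useful probes as uninformative.

It should start at 40 µm, where ICA still separates scattered cell types as multigene signatures despite the mixing of cells. It should then fit about 100 components at widths from 10 to 90 µm, counting as contributors the genes with loadings at least three standard deviations from the component's mean. Markers should be picked at a width comfortably above that where single-contributor components multiply, once both required cell types show several coherent genes.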